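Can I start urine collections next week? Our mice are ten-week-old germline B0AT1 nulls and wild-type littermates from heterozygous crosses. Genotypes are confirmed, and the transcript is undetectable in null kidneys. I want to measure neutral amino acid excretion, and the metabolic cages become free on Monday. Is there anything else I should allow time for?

Yes, start on Monday. A wait of around five weeks matters when a gene is switched off in an existing kidney, because tubular cells, especially in cortex, can retain transporter made before deletion. Your mice have carried the null allele since conception, so they have no earlier supply to lose.

Habituate both genotypes to the cages for three days on the same feeding schedule, collect 24-hour urine, and compare the full amino acid panel. Take plasma and kidneys afterwards for routine confirmation. You need no extra interval for protein clearance.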